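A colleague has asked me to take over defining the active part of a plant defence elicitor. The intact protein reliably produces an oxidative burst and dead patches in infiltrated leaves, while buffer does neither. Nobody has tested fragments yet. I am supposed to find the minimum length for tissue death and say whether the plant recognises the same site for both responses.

Both answers depend on what a healthy patch means. With a synthetic peptide it means little, since a segment can induce the burst when free yet kill only as a fusion. Taking that at face value, I might invent a second recognition site. I need carrier fusions for the death assay.

First I'll find the site through the burst, where peptides serve well. I'll assay overlapping 30-mers with luminol and leaf discs at 1 µM, revisit negatives at 10 µM, and pare down the active overlap while tracking half-maximal concentrations.

Then I'll build the core, a version carrying four native flanking residues on either side, and progressively shorter pieces. Each will follow an N-terminal His tag and maltose-binding protein (MBP), and stay joined to them after E. coli expression and nickel purification.

The dose must leave room for weaker fragments. I'll titrate intact protein from around 1 nM to 1.5 µM and use one molarity far beyond the half-maximal point, 1 µM if that fits.

All leaves need the full-length fusion and MBP from an identical preparation. I'll follow them from the second to the fifth day, in three independent experiments. A negative counts, at that dose, only if it keeps resembling MBP while a longer construct kills. I'll check its mass too, as a clipped insert is easily missed on gels.

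Does format matter for this elicitor? The evidence is limited to one family, and stability and conformation remain untested explanations. Comparing my core free and fused will tell me, and consistent killing by the free form would make peptides acceptable.

To address the shared site, I'll compare alanine substitutions in fusions for death and peptides for the burst, then verify that the critical ones abolish both in the intact protein. The two minima may differ, so I'll specify response, format and dose for each, without claiming that a fused segment works alone.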